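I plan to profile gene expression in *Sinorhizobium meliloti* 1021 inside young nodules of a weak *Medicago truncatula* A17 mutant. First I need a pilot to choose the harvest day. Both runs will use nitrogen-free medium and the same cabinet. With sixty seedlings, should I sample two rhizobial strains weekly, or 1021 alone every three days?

Nitrate suppressing nodulation is the usual worry, but your medium has none.

More interesting is your reliance on one stock partner, since a standard background can add shortcomings that get blamed on the mutation. Strain 1021 suits A17 imperfectly and can exaggerate a weak allele's early delay while wild type keeps time. Anyone assigning that allele to a developmental stage would need a highly compatible strain for comparison.

You, however, only need to know when nodules containing 1021 will be ready. Any delay it causes will also occur in the real run, so it belongs in your estimate. Put all sixty seedlings on 1021, sample every three days, and schedule the harvest for the first day that provides enough young nodules.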